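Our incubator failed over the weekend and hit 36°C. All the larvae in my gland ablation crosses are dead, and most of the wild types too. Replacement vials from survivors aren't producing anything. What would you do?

I'd restart from backup stocks or a neighbouring lab's copies, and reorder anything missing today. Your survivors are probably heat sterilised, especially the males.

Keep them on fresh food at 22 to 25°C, flipping every few days, as fertility can return in a week or two. To find out which sex is affected, cross surviving males to unheated virgins and surviving females to unheated males. Larvae within three days show which you can use. For irreplaceable lines, do this now with balancer partners, and keep the old vials for late eclosers.

Repeat the ablation crosses with unheated parents, since the dead controls make this round uninterpretable. First, run the incubator for a few days with a temperature logger, ideally alarmed, and put duplicate stocks in another room.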